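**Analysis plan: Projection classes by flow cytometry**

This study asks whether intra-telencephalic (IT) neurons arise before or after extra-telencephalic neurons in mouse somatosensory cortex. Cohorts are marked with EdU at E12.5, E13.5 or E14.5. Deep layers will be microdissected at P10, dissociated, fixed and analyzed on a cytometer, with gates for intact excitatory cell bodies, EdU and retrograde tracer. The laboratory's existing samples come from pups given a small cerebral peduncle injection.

The IT gate will require positive callosal labeling. Peduncle injections chiefly mark E13.5 neurons, so a peduncle-negative gate would admit the non-callosal E12.5 cohort and could falsely place IT births first.

At P5, ahead of pruning, we will saturate the callosum with 0.5% fluorescent cholera toxin B, using two deposits of about 460 nl. We will dissociate the opposite cortex, reserving a slice to verify that most upper-layer neurons are labeled and that dissociation preserves the proportions. Each cohort's IT fraction will equal tracer-positive excitatory EdU events over all excitatory EdU events. Negative events will remain only presumptively extra-telencephalic.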